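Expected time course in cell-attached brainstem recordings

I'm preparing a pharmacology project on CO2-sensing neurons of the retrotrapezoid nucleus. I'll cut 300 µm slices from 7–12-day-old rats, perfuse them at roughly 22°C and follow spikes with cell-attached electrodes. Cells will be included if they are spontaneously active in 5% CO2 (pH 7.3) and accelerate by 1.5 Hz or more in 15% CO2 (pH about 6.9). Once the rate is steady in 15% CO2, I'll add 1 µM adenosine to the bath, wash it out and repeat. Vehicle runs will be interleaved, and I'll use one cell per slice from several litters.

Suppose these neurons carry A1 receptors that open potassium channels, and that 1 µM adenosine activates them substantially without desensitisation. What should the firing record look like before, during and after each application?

A cell-attached electrode detects each action potential as a brief current deflection while leaving the cytoplasm intact. The G proteins and GTP needed for A1 signalling therefore stay in place, and the readout is spike timing. In retrotrapezoid neurons, acidification raises firing largely by reducing a background potassium conductance. A1 receptors act through Gi/o to open a different set of potassium channels, typically GIRK channels, which hyperpolarise the cell and oppose that drive.

Might 15% CO2 itself create the adenosine response? It would have to switch on the receptor pathway or inhibit firing just when the drug arrives. A1 coupling to these channels does not require acidity, and CO2 is constant before, during and after application, with vehicle runs to reveal drift. The acid stimulus may influence the size of the effect, but its main role is to provide a brisk, steady rate against which inhibition is easy to see.

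Before adenosine, you should see firing rise by at least 1.5 Hz on switching to 15% CO2 and settle at a plateau, probably of a few hertz at this temperature.

During application, there will be a short delay while the solution reaches the chamber and penetrates the slice. The intervals between spikes will then lengthen over roughly one to a few minutes, depending on flow and cell depth. Firing will settle at a clearly lower rate, and some cells may fall silent. With no desensitisation, it will stay low for as long as adenosine is present. The remaining spikes should look much the same, and you will not see the hyperpolarisation directly.

On washout, firing should return to the 15% CO2 plateau over several minutes, usually more slowly than it fell. The second application should produce a similar fall and recovery, while vehicle runs stay flat. A plot of rate against time will show two matching, reversible troughs.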